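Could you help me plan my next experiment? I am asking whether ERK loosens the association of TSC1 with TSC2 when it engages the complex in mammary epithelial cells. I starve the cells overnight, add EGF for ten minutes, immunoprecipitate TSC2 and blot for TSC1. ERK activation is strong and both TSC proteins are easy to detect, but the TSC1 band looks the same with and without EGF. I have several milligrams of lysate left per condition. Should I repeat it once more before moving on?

Your TSC1 band sums contributions from all the TSC2 you captured, and ERK probably occupies very little of it. If a fraction f is ERK-bound and a proportion d of those complexes lose TSC1, the band falls by about f × d. With 1% bound, losing half would change it by an invisible 0.5%.

Spend the lysate on pulling down ERK, and measure the TSC1/TSC2 ratio that comes with it.

1. Choose an antibody against total ERK, so that you capture it from both starved and stimulated cells.
2. Run a pilot with phosphatase inhibitors to confirm that TSC2 stays attached in your detergent. If binding is too brief to recover, this approach cannot work.
3. Estimate f by dividing the fraction of input TSC2 recovered by the fraction of ERK recovered. Washing losses make this an underestimate.
4. Scale up, expecting to need milligrams. Include an IgG control and check that inputs are steady.
5. Blot for ERK, TSC2 and TSC1, exposing faint eluates separately from inputs.
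6. Compare TSC1/TSC2 and TSC2/ERK between conditions. If the first falls while the second holds, composition has changed. If both subunits fall together, ERK is just binding less complex.
7. If material remains, run your TSC2 pulldown alongside to see whether the change is confined to the bound pool.
8. With fresh cells, test causation using an ERK inhibitor, and check that TSC2 knockout removes TSC1 from the eluate. Run any activity assay on the ERK pulldown too, since bulk activity is equally diluted.

Support for this approach comes mainly from one laboratory's semiquantitative Akt blots, so confirm your result in independent lysates. A lower ratio could also mean that active ERK prefers TSC2 already lacking TSC1, and it will not tell you how much this pool contributes to signaling.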